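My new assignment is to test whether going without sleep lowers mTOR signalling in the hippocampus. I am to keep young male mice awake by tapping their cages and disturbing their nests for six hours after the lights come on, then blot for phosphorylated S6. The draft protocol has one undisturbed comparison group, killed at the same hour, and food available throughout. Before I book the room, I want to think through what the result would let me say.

This pathway senses nutrients, so a weaker band could reflect nutritional state. A full hopper doesn't protect me: mice kept up like this can eat little extra and come out about 5% below their customary weight. An unmet energy cost seems likely, although water and gut contents might make up much of that. Nor can I assume mine will behave that way, since labs differ and some see intake more than double.

So I'll rehearse first, logging six-hour intake minus spillage and end weight on days −4, −1 and 0. I'll judge both against each animal's earlier average and the sleepers. No change means the draft stands. More eating means rationing to control intake and weighing again. Lower weight means trying an extra set of sleepers, fasted long enough to lose as much, with their sleep monitored.

That control isn't guaranteed to tease the causes apart, and it leaves handling stress in play. I'll collect hippocampi before any rebound meal, and call reduced S6 phosphorylation a candidate sleep effect only if it survives the controls my rehearsal calls for.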